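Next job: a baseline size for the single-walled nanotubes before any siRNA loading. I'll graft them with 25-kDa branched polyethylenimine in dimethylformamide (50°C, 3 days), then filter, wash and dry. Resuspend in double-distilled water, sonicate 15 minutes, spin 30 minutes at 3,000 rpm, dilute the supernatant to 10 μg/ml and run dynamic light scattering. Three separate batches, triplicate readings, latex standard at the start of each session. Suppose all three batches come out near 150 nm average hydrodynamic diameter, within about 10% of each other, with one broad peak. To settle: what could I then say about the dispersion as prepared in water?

Light scattering measures diffusion and reports the diameter of a sphere that would diffuse equally fast. The first question is whether concentration could distort that value. At 10 μg/ml, the tubes occupy roughly a thousandth of a per cent of the volume, multiple scattering should be negligible, and protonated polyethylenimine opposes clumping. Long-range repulsion in pure water may shift the apparent diffusion somewhat, but is unlikely to change the overall size class.

Conversely, stray aggregates can dominate a weak signal. However, centrifugation removes the coarsest material, and sporadic dust or clumps would tend to give erratic readings or a micron-scale peak. Three batches agreeing within 10% make that explanation unlikely. A count rate well above the water blank and a similar size after twofold dilution would confirm this.

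Shape matters more to the wording. Tubes several hundred nanometres long and small bundles can both give this diameter, with length variation and rotation broadening the peak. That limits structural interpretation without undermining a baseline.

The preparation can therefore be said to give a reproducible, polydisperse aqueous dispersion with an apparent, intensity-weighted hydrodynamic diameter of about 150 nm, with no separate population of large aggregates detected in the supernatant. Reported with its polydispersity index, concentration and scattering angle, this is a sound baseline for siRNA loading measured under matching conditions. It does not establish tube length, individual dispersion or stability in saline or culture medium.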